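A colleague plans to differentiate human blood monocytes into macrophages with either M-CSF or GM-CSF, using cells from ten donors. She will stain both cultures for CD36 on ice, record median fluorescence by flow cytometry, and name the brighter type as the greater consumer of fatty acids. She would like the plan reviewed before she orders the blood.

The plan needs one addition, because brightness may not track uptake. In naive mouse peritoneum, MHCII+CD206+ macrophages have less surface CD36 than F4/80-high residents but take up more BODIPY C16, a fluorescent fatty acid. For her human cultures, she should split cells from a few donors between cold CD36 staining and a 20-minute BODIPY C16 incubation at 37 °C, subtracting each culture's dye-free background. She should then compare the rankings within each donor. If they match, CD36 can be her rough guide for these cultures. If they conflict, she should report measured uptake.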